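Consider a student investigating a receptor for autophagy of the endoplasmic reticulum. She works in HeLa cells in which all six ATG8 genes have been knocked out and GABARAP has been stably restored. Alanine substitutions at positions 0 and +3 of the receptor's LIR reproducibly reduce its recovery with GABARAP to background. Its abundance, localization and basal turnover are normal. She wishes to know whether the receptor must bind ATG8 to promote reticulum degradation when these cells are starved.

A binding control must cover the ATG8 proteins available in the functional assay. Ordinary human cells can express six paralogs, and a double-alanine mutant that loses one may retain others and function normally. Work in such cells therefore calls for a parallel deletion of the core and its C-terminal flank, with both mutants examined against the entire family.

This student's cells contain only GABARAP. Her pull-down has already covered every ATG8 the receptor can meet, so the substitution mutant is the appropriate tool. Removing more residues would only add a risk of unrelated damage.

She should remove the endogenous receptor, introduce wild type, mutant or empty vector, and match expression between the two receptor constructs. She can then starve the cells and measure lysosomal delivery of a reticulum reporter in independent experiments. Rescue by wild type alone supports a requirement for the interaction. Equal rescue by both constructs, clearly above empty vector, suggests that binding is dispensable under these conditions. Either conclusion should be stated for this GABARAP-restored line.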